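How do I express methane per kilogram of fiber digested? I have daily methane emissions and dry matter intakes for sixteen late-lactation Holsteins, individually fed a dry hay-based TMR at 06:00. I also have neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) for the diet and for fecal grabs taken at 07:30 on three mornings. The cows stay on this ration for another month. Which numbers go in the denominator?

Use daily NDF intake multiplied by 1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF), with concentrations on a dry basis.

Resample first, though. Your grabs fall 0–4 hours after feeding, when fecal uNDF240h and calculated digestibility tend to be lowest. They climb to around their peak by hour 12. Your denominator is therefore probably too small, inflating methane per kilogram digested.

Alongside fresh methane and intake measurements, collect for three days at 14:00, or average 18:00 and 06:00. Support for those hours is modest, so compare with round-the-clock composites from several cows.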